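A cell biologist would naturally assume that protein left in the supernatant of gently opened, spun cells is free in the cytosol. But small transport vesicles stay up too, carrying enclosed cargo, and the usual contamination markers miss them. A harder spin and a vesicle marker expose the mistake.

Likewise, vesicles harvested from infected cultures come down with virus particles, whose RNA is mistaken for cargo unless heat and an enzyme destroy it first. Both preparations contain an unrecognized second compartment.

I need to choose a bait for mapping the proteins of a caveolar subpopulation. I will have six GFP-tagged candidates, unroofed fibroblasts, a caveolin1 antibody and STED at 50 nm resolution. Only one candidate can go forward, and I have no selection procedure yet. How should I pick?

Ranking by overlap would also pool compartments, awarding one the contents of another. My caveolin1 spot is the supernatant or pellet, and an adjoining clathrin coat is the hidden passenger. Its proteins can pass randomization and membrane controls, so I might pick one and map the wrong structure.

I can't spin or digest this neighbor away, but I can mark it. Each sample will get clathrin as a third color. Since subset partners and clathrin proteins can both score about 20%, I'll assess caveolae singly, with dynamin2 as the clathrin-associated reference. I'll choose a bait that beats chance and that reference, and persists beyond 100–150 nm from clathrin as I vary this provisional cutoff.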